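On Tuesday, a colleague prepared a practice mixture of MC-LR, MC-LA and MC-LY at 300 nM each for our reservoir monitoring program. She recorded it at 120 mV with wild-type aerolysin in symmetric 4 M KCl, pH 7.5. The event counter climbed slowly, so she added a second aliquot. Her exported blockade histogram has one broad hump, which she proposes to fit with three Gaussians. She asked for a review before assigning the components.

The mixture should be rerun at a much lower concentration before anything is assigned. Aerolysin takes up these peptides easily and keeps them a long time. Heavy loading alters the events themselves, creating two-level and persistent blocks whose average depths are unreliable for identification. The slow counter probably reflected an occupied pore, which the second aliquot would only aggravate. She can check by looking for steps in the raw trace.

For the repeat, she should first record separate standards, with MC-LR and MC-LA at 50 nM and MC-LY at 25 nM at most. Using 160 mV throughout will help MC-LY clear. Each reference needs more than 500 single-level events, drawn from three or more pores, and a Gaussian fit to the percentage of open current blocked.

She should then build the mixture one congener at a time, watching which peak grows, since neighbors can lie two percentage points apart and shift when mixed. The exact overload limits are not established, so any return of stepping calls for further dilution.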